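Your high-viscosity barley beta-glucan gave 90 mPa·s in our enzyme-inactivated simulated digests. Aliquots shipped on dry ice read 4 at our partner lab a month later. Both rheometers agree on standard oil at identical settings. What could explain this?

The likeliest cause is freezing and thawing, which can make barley beta-glucan aggregate or form a cryogel, leaving a thin liquid. Ask the partner lab to look for gel or sediment, and whether they spun or filtered it out.

Have them read a whole aliquot, heat it capped at 80°C for 10 minutes, then mix, cool and reread at your measurement temperature. Do the same with a digest without beta-glucan, since heat alone can raise the reading. Recovery well beyond that control points to aggregation. If recovery is incomplete, try 85 to 90°C for 20 to 30 minutes with mixing.

If it stays thin, suspect chain cleavage from surviving enzyme activity, or from acid if the digests weren't neutralised. Size exclusion chromatography would confirm that.

Before shipping again, compare fresh and frozen aliquots in your own lab. Then either agree a reheating step or have the partner prepare digests on site.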